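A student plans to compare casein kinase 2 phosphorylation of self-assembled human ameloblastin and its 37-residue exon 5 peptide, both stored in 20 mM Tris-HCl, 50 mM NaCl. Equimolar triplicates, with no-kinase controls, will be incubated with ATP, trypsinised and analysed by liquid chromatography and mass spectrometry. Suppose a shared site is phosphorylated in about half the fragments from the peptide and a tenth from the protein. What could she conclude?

The obvious reading is that casein kinase 2 phosphorylates this site more readily in the isolated peptide than in the assembled protein, with about five times the apparent occupancy. Equimolar substrates supply equal numbers of the site, and the no-kinase controls reveal any phosphate already present. Phosphorylated and unmodified fragments can ionise differently, so the percentages are approximate, but if trypsin releases the same fragment from both substrates, that bias is shared.

What might undo this is that the peptide need not be monomeric. Exon 5 encodes the region that drives ameloblastin self-assembly, so the peptide could well associate in this buffer and hide some of its own sites. To explain the result, however, that association would have to make the peptide a better substrate. Burying sites would do the opposite, lowering its phosphorylation and narrowing the gap. Had both substrates been poorly phosphorylated, hidden peptide sites would have made the comparison hard to interpret. Here about half the peptide has been modified, so a substantial fraction was available to the kinase during the incubation. Any shielding means that a fully dispersed peptide would probably have reached a higher value still.

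The straightforward reading therefore holds. Provided the triplicates agree and the controls are essentially unmodified, she can conclude that the exon 5 sequence is sufficient for the kinase to recognise this site, and that the same site is phosphorylated substantially less in the assembled, full-length protein. Reduced access in the protein is a reasonable explanation, whether it comes from neighbouring subunits or from the rest of the same chain. She should report the result as roughly 50% versus 10% apparent occupancy under these incubation conditions, a comparison that stands whether or not some of the peptide assembles.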